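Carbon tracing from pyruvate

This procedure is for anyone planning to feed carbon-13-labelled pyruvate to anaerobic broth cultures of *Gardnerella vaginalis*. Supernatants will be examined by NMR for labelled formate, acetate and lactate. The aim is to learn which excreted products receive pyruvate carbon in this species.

1. Start with UPII 315-A, because it secretes formate. The type strain, ATCC 14018, shows none even with added pyruvate, so it would hide that branch.
2. Test any alternative beside UPII 315-A in unlabelled tracing medium, to avoid wasting isotope. Use anaerobic triplicates at 37°C for 48 h.
3. Measure OD600 and supernatant formate, subtracting uninoculated blanks to remove background.
4. Require good growth of both strains and formate from the control, since failed cultures or assays also read negative.
5. Commit the label to a confirmed producer, regardless of type status.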